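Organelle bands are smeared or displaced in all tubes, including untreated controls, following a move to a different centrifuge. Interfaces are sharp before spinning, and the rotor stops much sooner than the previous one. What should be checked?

Check the brake setting first. The quicker stop suggests that hard deceleration is remixing your gradients. Use slow acceleration and no brake, remembering that ramp numbers aren't equivalent between machines.

If that doesn't restore the bands, check the following:

- Match the g force rather than rpm, since the rotor radius may differ, and see whether the timer includes acceleration.
- Confirm the rotor type and tube size, because angle and path length affect band position, especially in Percoll.
- Make sure the run is balanced, free of vibration and at 4 °C.

Before risking more sample, spin dummy gradients with alternate layers dyed, once with the current settings and once with gentle ramps. Sharper boundaries in the second run confirm mixing. Allow for a much longer coast, and save the working programme.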